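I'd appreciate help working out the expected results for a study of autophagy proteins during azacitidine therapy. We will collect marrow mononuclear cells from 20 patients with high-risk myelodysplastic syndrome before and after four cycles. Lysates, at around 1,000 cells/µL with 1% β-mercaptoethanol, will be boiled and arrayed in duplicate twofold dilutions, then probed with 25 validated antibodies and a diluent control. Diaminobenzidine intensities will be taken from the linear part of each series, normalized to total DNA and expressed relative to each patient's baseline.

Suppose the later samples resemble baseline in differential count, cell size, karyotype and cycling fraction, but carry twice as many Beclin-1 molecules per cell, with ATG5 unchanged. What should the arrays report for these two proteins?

Within the linear part of a dilution series, background-corrected diaminobenzidine intensity is proportional to the amount of target in the spot. Dividing by DNA corrects for how many cells contributed to that spot, so the normalized value tracks molecules per cell. Dividing again by the patient's baseline cancels the antibody's particular affinity and staining efficiency.

DNA normalization could mislead if treatment changed the ratio of protein to DNA. Losing an aneuploid clone or arresting proliferation would alter DNA per cell, while replacing large blasts with small lymphocytes would lower many protein signals together. Here, however, karyotype and cycling fraction are matched, as are cell size and differential count. A given amount of DNA therefore represents essentially the same number and kind of cells at both visits, and the normalization is sound.

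Twice as much Beclin-1 per cell will give twice the signal per unit DNA. At equal loading, its post-treatment series will be displaced by one twofold step, so that a 1:2 spot after therapy matches the undiluted baseline spot. The two ATG5 series will overlap.

Allowing for ordinary spotting and staining variation, the arrays should report **Beclin-1 at about 2.0 times baseline and ATG5 at about 1.0**, corresponding to log2 changes of +1 and 0.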